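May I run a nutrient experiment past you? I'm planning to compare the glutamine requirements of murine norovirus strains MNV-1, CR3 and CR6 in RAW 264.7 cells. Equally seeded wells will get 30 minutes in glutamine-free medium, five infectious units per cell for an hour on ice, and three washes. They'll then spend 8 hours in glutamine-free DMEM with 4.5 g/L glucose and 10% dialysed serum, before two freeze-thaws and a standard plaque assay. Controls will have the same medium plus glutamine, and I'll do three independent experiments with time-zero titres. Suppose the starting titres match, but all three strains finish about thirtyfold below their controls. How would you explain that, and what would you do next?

The first thing I'd weigh is whether withdrawal simply kills the cells, since RAW 264.7 cells use glutamine heavily. For cell loss alone to explain thirtyfold, you would need to lose about 97% of the productive cells. That is implausible over eight and a half hours with abundant glucose and serum. Slower proliferation could contribute less than roughly twofold, particularly as nearly every cell is inoculated at the start.

I also considered what the handling does. Dialysing serum removes other small nutrients, while chilling and washing can stress or detach cells, but both arms share those treatments. Matching starting titres argue against unequal cell loss or virus attachment. Both harvests get the same freeze-thaws, which release intracellular virus, and dilution into the plaque assay erases the difference in medium. None of these steps offers a credible thirtyfold effect.

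The real limit is on mechanism. Glutamine supplies carbon to the TCA cycle and nitrogen for nucleotides and other amino acids, and its absence can also slow translation through GCN2 and mTORC1. Any of these could reduce yield in living cells, and the titres won't distinguish them.

I would conclude that all three strains need external glutamine for efficient replication after attachment in these cells, with no evident strain difference under complete withdrawal. Next, I'd add back glutamine, cell-permeable α-ketoglutarate or nucleosides in separate wells, measuring viral RNA and protein alongside titre and recording viability and host translation at eight hours. Rescue by α-ketoglutarate would point to carbon supply, and rescue by nucleosides to nucleotide synthesis. A glutamine titration would then show whether the strains differ in how much they need.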